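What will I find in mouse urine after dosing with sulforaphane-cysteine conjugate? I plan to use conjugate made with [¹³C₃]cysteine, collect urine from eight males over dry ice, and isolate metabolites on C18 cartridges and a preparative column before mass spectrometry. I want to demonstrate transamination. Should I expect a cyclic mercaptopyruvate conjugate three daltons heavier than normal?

Best answer: Your samples are protected during collection, but then spend a long time thawed before analysis. Reactions can resume in any such window, trading original compounds for downstream ones. Compare the enzyme ACE2, which loses its purification tag while sitting in culture medium, probably through its own activity. A change after secretion gets mistaken for a failure of expression.

You may well see your three-dalton shift, yet some of that product could arise after excretion, exaggerating the case for transamination in the mouse.

In beetle extracts, the same conjugate forms without an enzyme during purification, from a 4-amino analogue that retains cysteine's nitrogen. Both routes preserve your carbon label, so neither isolation nor the shift proves transamination. Whether mice make the analogue needs checking.

Use [¹³C₃,¹⁵N]cysteine instead, and run LC-MS on freshly thawed urine before cleanup. Unlabelled, the analogue and product give anions at 295.025 and 296.009. Labelled, both should appear at nominal 299, with the analogue eluting first. If it is there and carries ¹⁵N, investigate amino-group oxidation before assigning the product to aminotransferases.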